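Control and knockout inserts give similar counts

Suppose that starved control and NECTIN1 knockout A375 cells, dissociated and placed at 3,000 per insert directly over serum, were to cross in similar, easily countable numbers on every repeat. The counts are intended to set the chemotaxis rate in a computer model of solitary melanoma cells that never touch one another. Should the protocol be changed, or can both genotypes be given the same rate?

Counts like these arise when separated cells land on a membrane and respond to the gradient individually. Under those conditions, A375 controls are expected to migrate about as much as NECTIN1 knockouts.

That similarity misleads when the aim is to learn whether adhesion between cells restrains migration. Such a question calls for 40,000 cells per 6.5 mm insert, left for 12 hours without serum, IGF1 or insulin before the gradient starts, after which controls migrate less than knockouts.

Here, however, the model describes cells that never touch. Sparse seeding with an immediate gradient measures the behaviour it needs, whatever the reason that crowded, settled controls slow down. Counts from a settled layer would describe a condition that the model does not contain.

Keep the protocol. As in any migration assay, make sure that the suspensions are free of clumps and contain equal numbers of live cells, and include wells without attractant for background. If the genotypes agree within the precision the model needs, assign them the same rate and record the seeding conditions alongside it.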